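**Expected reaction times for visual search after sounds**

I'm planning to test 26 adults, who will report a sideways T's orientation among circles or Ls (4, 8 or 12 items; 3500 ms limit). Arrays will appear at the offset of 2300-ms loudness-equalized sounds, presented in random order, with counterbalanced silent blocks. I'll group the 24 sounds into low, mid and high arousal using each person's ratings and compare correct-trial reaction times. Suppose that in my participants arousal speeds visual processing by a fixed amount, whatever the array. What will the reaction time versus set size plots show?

A search plot separates reaction time into two parts. The slope is the extra time needed for each added item, while the intercept collects the costs that do not depend on item number, such as initial encoding and making the response. A T among circles pops out, giving a nearly flat line. A T among Ls shares its features with the distractors, giving a slope of roughly 20 to 40 ms per item.

Arousing sounds could also shorten reaction times by making people answer on less evidence. That would have to show up as more errors, and it is not the effect you have supposed, which is faster processing. With a clearly visible target and a generous 3500 ms limit, accuracy should stay high in all conditions, so this does not alter the prediction.

You will see parallel lines within each distractor type, with high arousal lowest, mid arousal in between and low arousal highest. The three circle lines will be nearly flat, the three L lines will rise with set size, and the vertical gaps will be the same in both. For example, a 30 ms saving would appear as 30 ms at 4, 8 and 12 items in either task. Arousal will lower the intercept and leave the slope unchanged, which corresponds to a main effect of arousal with no interaction with set size or distractor type.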